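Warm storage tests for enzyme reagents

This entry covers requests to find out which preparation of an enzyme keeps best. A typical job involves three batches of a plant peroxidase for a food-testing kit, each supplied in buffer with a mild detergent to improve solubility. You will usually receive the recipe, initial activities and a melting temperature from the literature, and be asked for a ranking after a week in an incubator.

1. Trace the quoted melting temperature (Tm) to its construct and buffer. Subtracting a few degrees for additives is unreliable, because detergents can favour unfolding. Scaffolded trimers of the wild-type SARS-CoV-2 receptor-binding domain melt around 49 °C without detergent but around 37 °C in 0.75% CHAPS, where they need a hold near 25 °C. CHAPS is the likely cause, but evidence is sparse and some proteins gain stability, so do not transfer that correction to your enzyme.

2. Measure melting in the finished formulation. This is the most important step. Record tryptophan fluorescence over 20–95 °C, with a detergent-free control to reveal any shift. Plot the barycentric mean wavelength, which is the intensity-weighted average of the emission wavelengths. Mark the first transition's steepest point as Tm and its departure from baseline as the onset.

3. Set the incubator below the onset, starting 10–12 °C under Tm, so that you age folded enzyme. For a two-state transition, the unfolded fraction is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), using kelvin and R = 8.314 J/mol/K. With an illustrative unfolding enthalpy ΔH of 300,000 J/mol, a five-degree margin leaves roughly 13% unfolded and a ten-degree margin roughly 2%.

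4. If you cannot scan first, borrow a value only for the same construct and detergent concentration. The 25 °C fallback above is specific to that domain in CHAPS.

5. Assay activity on days 0, 1, 3 and 7 against aliquots held at −70 °C, which control for assay variation. Early loss suggests excessive heat. Retained activity does not prove continuous folding, because the enzyme may recover on cooling.

6. Rank batches by retained activity. Do not judge folding from aggregation, since function can decline well before aggregates appear.

Omit the temperature margin when denaturation is the purpose of the experiment.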